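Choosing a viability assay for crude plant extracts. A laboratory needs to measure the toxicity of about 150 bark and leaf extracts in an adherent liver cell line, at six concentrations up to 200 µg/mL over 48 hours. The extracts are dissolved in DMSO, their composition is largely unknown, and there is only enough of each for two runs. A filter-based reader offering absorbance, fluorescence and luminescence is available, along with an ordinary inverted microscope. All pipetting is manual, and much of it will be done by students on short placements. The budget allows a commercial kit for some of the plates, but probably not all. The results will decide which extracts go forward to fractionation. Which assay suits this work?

I would use sulforhodamine B (SRB) for the screen and save the kit budget for confirmation by ATP luminescence. Plant extracts often contain pigments, fluorescent compounds and reducing polyphenols that distort MTT and resazurin readings. SRB measures cell protein after most extract has been washed away. It is also cheap, and dried plates keep, which suits changing students.

Seed about 5,000 to 10,000 cells per well in 96-well plates, checking that controls stay subconfluent. Treat the next day in triplicate with threefold dilutions, keeping DMSO constant at 0.5% or less. Include vehicle, doxorubicin and cell-free extract wells. Before fixing, inspect for precipitate and cell loss, since adherent deposits can inflate readings.

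Fix in cold trichloroacetic acid (10% final) for an hour at 4°C, wash with water and dry. Stain with 0.4% SRB in 1% acetic acid for 30 minutes, rinse four times with 1% acetic acid and dry again. Dissolve in 10 mM Tris base and read between 510 and 570 nm. Have students practise on control plates first, because washing causes much of the variability.

Use the second run to test hits and doubtful extracts by ATP, replacing the medium first and checking for luciferase inhibition with extract plus ATP. If your cells detach too easily for SRB, resazurin after a gentle medium change is the affordable alternative.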